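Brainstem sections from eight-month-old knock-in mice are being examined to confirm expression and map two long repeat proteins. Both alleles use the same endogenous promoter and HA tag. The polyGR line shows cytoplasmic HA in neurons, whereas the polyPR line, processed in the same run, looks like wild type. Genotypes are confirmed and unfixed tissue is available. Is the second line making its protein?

**Interpretation:** It may well be. Long polyPR can be present without staining for either HA or PR. Nuclear staining of short, overexpressed polyPR does not predict this model. Poor epitope recognition and lower abundance are both possible, the evidence is sparse, and no staining fix is established.

**Action:** Test extracts before spending more sections.

1. Amplify cDNA between a common upstream exon junction and the tag. Normalize to a housekeeping gene, then to the polyGR line, using 2^(−ΔΔCt).
2. Homogenize unfixed brainstem in RIPA with 2% SDS. Sonicate and centrifuge for 20 minutes at 13,000g at room temperature.
3. Measure PR in the supernatant by electrochemiluminescence sandwich immunoassay, alongside wild-type and polyGR samples.
4. Try anti-PR on sections, ideally beside tissue with known PR inclusions. Another blank is not independent confirmation, because both stains require sufficient accessible epitope in fixed material.

**Decision:** With positive lysate, report expression, leave the location unresolved, and continue phenotyping, since unstainable polyPR can accompany neuron loss. With negative lysate, verify assay sensitivity and that the repeat is intact.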